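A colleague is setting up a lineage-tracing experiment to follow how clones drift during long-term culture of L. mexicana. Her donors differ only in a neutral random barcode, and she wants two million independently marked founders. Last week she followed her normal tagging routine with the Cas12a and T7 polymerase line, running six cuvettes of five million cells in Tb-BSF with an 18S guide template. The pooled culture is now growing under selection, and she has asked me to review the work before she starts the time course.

She should redo the transfection with Lonza's Basic Parasite Nucleofector kit, keeping the Cas12a cut. Tb-BSF is about twentyfold less efficient, so her flask probably descends from only around twenty thousand founders. Two kit cuvettes at roughly 1% should approach her target. Each takes 10⁸ cells in 100 µL of kit reagent, with 10 µg of linearized donor and 10 µg of crRNA template in another 20 µL, pulsed once on the Nucleofector 2b's X-001 program. Because only one laboratory underpins that estimate, she should buy four and confirm the yield by limiting dilution.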